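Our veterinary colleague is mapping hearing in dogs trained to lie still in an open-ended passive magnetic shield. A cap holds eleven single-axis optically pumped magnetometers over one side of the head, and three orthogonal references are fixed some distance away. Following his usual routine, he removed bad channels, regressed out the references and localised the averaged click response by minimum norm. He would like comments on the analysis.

The references sit away from the cap, so they do not see quite the same disturbance. With no active nulling, what regression leaves behind may dwarf the click response while being almost uniform over the cluster. His routine does nothing further about it.

I recommend testing first-order homogeneous field correction after regression. Write each sensor's unit direction as a row of N and project both measurements and lead fields with I − N pinv(N). Eleven good channels leave rank eight for the inversion. Second order would leave only three, so avoid it.

Some brain field goes too, perhaps half the sensor amplitude, but rejecting the step for that reason ignores how much noise goes with it. Instead, hold channels and trials fixed and score both pipelines, at sensors and sources, by the absolute difference between peak and baseline means divided by the baseline standard deviation. Better scores across dogs, with a believable auditory cortex maximum, justify keeping it.

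Support for this comes from limited human work, and weak interference could reverse the outcome. Ideally, he should decide on one set of trials and report another.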